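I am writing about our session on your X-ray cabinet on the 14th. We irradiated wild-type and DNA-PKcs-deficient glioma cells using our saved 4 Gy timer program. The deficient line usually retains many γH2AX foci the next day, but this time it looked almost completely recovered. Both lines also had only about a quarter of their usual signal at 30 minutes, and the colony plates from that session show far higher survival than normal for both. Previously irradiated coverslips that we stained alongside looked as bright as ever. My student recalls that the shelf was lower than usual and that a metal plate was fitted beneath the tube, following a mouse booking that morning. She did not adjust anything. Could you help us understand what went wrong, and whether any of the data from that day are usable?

Your cells were almost certainly underdosed. The lower shelf and the plate, probably the mouse filter, both reduce dose rate, and a timer program cannot compensate. The early signal suggests roughly 1 Gy, which would explain the apparent recovery and high survival. Your bright control coverslips argue against a staining fault.

Please don't report these as 4 Gy data. Unirradiated controls remain usable. The rest may serve as a lower dose point if we confirm that day's setup and measure its dose rate, but γH2AX alone cannot establish the dose.

Please send us your session time, program name and your student's recollection of the shelf position. I would repeat the experiment, checking shelf and filter against the program's calibration first, ideally with a dosimeter beside the dishes.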